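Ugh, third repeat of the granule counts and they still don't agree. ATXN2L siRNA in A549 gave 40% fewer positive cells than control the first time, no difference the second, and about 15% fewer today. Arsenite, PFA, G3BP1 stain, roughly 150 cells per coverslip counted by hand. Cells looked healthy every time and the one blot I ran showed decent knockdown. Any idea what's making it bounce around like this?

My best bet is that knockdown varies between transfections, since one blot only vouches for one run. A modest real effect plus sampling noise could also do this. With 150 cells per coverslip, the difference between two coverslips can easily wander by about ten percentage points, so your second and third runs may not really disagree.

First, have someone code the existing slides and recount them with a fixed rule, such as three or more granules per cell. If the results converge, it was scoring. Also compare the controls across runs. If they swing, suspect arsenite strength, timing or cell density. If they hold steady, knockdown is the likelier culprit.

Next time, seed identical cell numbers, use one aliquoted arsenite stock, stagger treatment so exposure times match, and blot a parallel well every run. Better still, co-stain for ATXN2L to see which cells are depleted. Count about 300 cells on each of two coverslips, picking fields by DAPI.

If controls are nearly all positive, add a lower dose, around 100 to 250 µM, and measure granule number and area per cell, because percent positive misses cells that make fewer or smaller granules. Plot each run as a control and knockdown pair. If the effect stays small with confirmed depletion and a second siRNA, it probably is small.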